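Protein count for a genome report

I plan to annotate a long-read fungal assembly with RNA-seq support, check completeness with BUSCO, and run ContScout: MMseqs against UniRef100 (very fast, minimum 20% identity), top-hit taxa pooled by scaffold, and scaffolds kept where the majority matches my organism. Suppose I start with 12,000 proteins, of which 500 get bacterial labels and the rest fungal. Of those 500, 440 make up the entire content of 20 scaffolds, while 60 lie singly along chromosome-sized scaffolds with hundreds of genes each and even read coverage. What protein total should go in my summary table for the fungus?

ContScout labels proteins individually, but keeps or removes whole scaffolds according to the majority label. The 20 entirely bacterial scaffolds fail that vote, taking their 440 proteins with them. At an average of 22 genes each, with no fungal genes among them, they look like ordinary contaminant fragments.

Could the screen also discard genes that the fungus acquired from bacteria by horizontal transfer? To be lost, such genes would have to outvote their fungal neighbours. Your 60 isolated bacterial hits sit among hundreds of fungal genes per scaffold, so they are all retained, and the even coverage in a long-read assembly supports their being part of those chromosomes. Some may be real transfers and others merely misleading top hits, but either way they belong in the fungal count.

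That leaves 11,500 proteins with fungal labels plus those 60, or 12,000 minus 440. **Report 11,560 proteins.**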